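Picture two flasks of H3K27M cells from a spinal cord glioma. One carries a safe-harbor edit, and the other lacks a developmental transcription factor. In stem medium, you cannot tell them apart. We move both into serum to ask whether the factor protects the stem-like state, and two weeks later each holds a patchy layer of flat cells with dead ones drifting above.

It is too soon to call them alike. Leave both in serum for at least four to five weeks, return floating cells whenever you feed, and then count the floating spheres that have reappeared. Rare control survivors may rebuild spheres while the knockout makes none. Analyze those spheres apart from the flat cells, because flat controls can turn the factor off, and mixing the two blurs the contrast. We know this from only a few lines, so check that your own controls come back before interpreting an empty flask.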